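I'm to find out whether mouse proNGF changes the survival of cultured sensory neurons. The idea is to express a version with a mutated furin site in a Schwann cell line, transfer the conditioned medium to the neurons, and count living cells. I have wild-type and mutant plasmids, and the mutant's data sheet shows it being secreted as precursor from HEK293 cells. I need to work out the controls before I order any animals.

The control that matters most is finding out what the Schwann cells put into the medium. The data sheet describes a different host. If my medium also contains mature NGF, this construct alone can't tell me which form the neurons are responding to.

My reason for caring comes from human GDF15. Its R193A cleavage-site mutant shifts the secreted protein toward precursor in the colorectal lines SW480, HCT116 and LoVo, but Caco-2 expressing it still yields a mature-sized band. Whether that carries over to proNGF in Schwann cells is uncertain, so until I've looked I'll assume mature protein may be there.

First, I need wild type and mutant with the same C-terminal tag. Schwann cells can make NGF themselves, and detecting the tag will keep their protein out of the comparison.

Second, I'll express the two side by side in the very line that will supply the neurons, and collect the conditioned media. It's tempting to blot the cell pellets instead, but in those colorectal lines wild-type GDF15 looks almost entirely unprocessed in lysate, with the mature form appearing mainly outside. Medium is also what my neurons will receive.

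Third, I'll run both media on one reducing gel, blot, and probe for the tag. The wild-type lane gives me the position of mature NGF. If the mutant lane has a band there too, the block is incomplete in this host.

Fourth, if I see that band, I'll start by trying a search for backup convertase motifs, which are two arginines with two residues between them. I'll cover the full precursor, including the mature domain. It's cheap, though it will give me only candidates and no evidence that these cells cut them.

If the mutant gives negligible mature protein, I'll use its medium as a proNGF source. If the band persists, I'll call the construct processing-impaired at most and keep "caused by proNGF alone" out of my conclusions.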